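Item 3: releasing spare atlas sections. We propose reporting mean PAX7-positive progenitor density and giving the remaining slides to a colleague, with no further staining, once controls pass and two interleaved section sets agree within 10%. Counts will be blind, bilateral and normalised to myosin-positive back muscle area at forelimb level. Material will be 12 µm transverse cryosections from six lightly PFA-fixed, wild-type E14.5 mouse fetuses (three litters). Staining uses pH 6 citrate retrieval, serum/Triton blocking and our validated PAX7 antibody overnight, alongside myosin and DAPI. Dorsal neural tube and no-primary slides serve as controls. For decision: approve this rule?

Once the slides are given away there is no restaining, so what matters is whether this rule could pass a wrong count. Interleaved sets test sampling, but they would share any systematic staining failure, which sends me to the protocol.

Citrate retrieval was devised for heavily crosslinked, paraffin-embedded tissue. Lightly fixed fetal cryosections have less masking to reverse and are more fragile, but the crosslinks are chemically the same, and retrieval is routine for PAX7 in fixed frozen material. Lifted or torn muscle would be obvious in the myosin and DAPI channels during counting, so I do not see a hidden failure there.

PAX7 is most familiar as a marker of adult satellite cells, identified partly by their position beneath the basal lamina. At E14.5 that niche has not fully formed, but the claim here is about progenitors, which already express PAX7, so a laminin stain would add nothing necessary. Primary fibres in the back express myosin by this stage, giving a usable denominator and keeping the count within muscle, away from PAX7-positive neural tissue.

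If the antibody is a mouse monoclonal, endogenous IgG could attract the secondary. That is chiefly a nuisance in adult or injured muscle. These fetuses should carry little IgG, the real signal is nuclear, and the no-primary slides would expose such background along with autofluorescent blood cells. The dorsal neural tube supplies a positive control that has been through identical fixation and retrieval. It cannot prove that every dim progenitor is detected, but with a validated antibody and light fixation I have no particular reason to suspect substantial losses.

Nuclei cut at section surfaces would matter for an absolute cell total, but much less for a density per area at a stated thickness. Six fetuses from three litters are reasonable for a descriptive wild-type mean, and blind, bilateral counts at one axial level limit observer and positional variation.

I would approve the rule as written and release the slides once the controls pass and the two sets agree within 10%.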